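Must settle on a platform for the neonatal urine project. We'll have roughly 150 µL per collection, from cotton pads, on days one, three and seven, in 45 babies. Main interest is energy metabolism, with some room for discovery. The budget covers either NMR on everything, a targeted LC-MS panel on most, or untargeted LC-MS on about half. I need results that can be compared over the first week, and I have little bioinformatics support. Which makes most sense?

I'd choose NMR on everything. Keeping all 135 samples matters most for following changes within babies, and NMR is reproducible and manageable to analyze. It covers lactate, citrate, succinate, 2-oxoglutarate, ketone bodies and several amino acids, and the spectra leave room for discovery.

Confirm that the facility can handle your volume, ideally at 600 MHz with a cryoprobe. A 3 mm tube takes roughly 180 to 200 µL including buffer, while 1.7 mm tubes need much less. Ask for a table of quantified metabolites in the quote.

Before committing, pilot five or six samples, including dilute ones, plus pad blanks and a pooled urine with and without pad contact. Pads can both add and retain compounds. Stick to one brand, record creams and feeding, reject stool-contaminated pads, and spin and freeze promptly at minus 80.

Creatinine changes over the first week and initially partly reflects the mother's, so I'd use probabilistic quotient normalization, with creatinine as a comparison. Urine usually gets more dilute as feeding picks up, and either method can turn steady noise or pad background into a rise. Before normalizing, check that each metabolite is quantifiable on all three days and that its raw concentration tends to be lower in dilute samples. Run each baby's samples in the same batch, in random order, and fit a mixed model with baby as a random effect.

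Targeted LC-MS is better if acylcarnitines or fatty acid oxidation are central, or the pilot misses your key metabolites. In that case, keep all three days from fewer babies. Untargeted LC-MS would cost you half the cohort and need the most bioinformatics.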